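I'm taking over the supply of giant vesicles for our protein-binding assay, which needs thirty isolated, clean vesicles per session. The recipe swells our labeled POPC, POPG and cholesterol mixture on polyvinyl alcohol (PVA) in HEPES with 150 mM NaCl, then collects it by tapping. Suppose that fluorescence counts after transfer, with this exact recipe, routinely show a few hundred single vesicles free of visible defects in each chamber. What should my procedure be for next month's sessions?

Salt and tapping together make me pause. DOPC swollen on PVA at room temperature with 150 mM NaCl forms a crowded layer of attached hemispheres, and in HEPES/NaCl or PBS a tap sheds dense clusters. The remedy there is to load the film lightly and gently pipette 200 µl of buffer up and down just above it. That behavior isn't established for a charged mixture containing cholesterol, though with nothing else to go on I would begin with pipetting and inspect the result.

Here I do have something to go on. The counts come from our own lipids, in our own buffer, after tapping and transfer. They measure exactly what I care about, and a few hundred usable vesicles is far more than the thirty we need. I don't have to explain why this mixture comes off well in order to use it.

So my bench list keeps the existing recipe.

1. I'll coat clean glass with PVA and dry it as the recipe specifies.
2. I'll spread the labeled mixture evenly, keeping its composition, amount and area the same, since those are the conditions the counts apply to.
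3. I'll remove the solvent under vacuum and swell the film in the same HEPES saline, at the usual temperature and for the usual time.
4. I'll view the film under fluorescence and then tap the chamber to release the vesicles.
5. I'll move the suspension with a cut tip into a coated observation chamber.
6. I'll record the routine count of single, clustered and defective vesicles, and pick thirty clean singles for the assay.

A change of lipids or buffer would be the occasion to reconsider the harvest. Next month's sessions involve neither, so I'll carry on tapping.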